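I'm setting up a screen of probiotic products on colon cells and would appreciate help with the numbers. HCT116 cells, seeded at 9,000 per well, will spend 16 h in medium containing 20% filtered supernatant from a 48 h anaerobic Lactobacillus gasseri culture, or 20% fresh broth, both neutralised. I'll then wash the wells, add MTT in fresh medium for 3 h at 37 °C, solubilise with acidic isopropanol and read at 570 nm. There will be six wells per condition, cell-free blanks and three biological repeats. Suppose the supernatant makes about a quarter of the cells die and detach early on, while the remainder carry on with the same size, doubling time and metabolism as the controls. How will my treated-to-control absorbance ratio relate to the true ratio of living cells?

Let's start with the arithmetic. If we lose a quarter of the cells early and the survivors keep doubling at the control rate, both populations grow by the same factor, so the living-cell ratio stays at 0.75. Now let's imagine that our plate gives a different number despite clean blanks and tight replicates, and work backwards from the reader.

The last thing the blanks can't see is whether formazan is proportional to cell number. With overnight attachment and 16 h of treatment, we would have roughly 20,000 to 35,000 cells per control well. Assuming a 96-well plate, that is towards the upper part of the usual working range, so slight compression is possible. To turn 0.75 into 0.85, though, the controls would need to make about 12% less formazan per cell merely because they are a third more numerous. That is unlikely in subconfluent wells with fresh medium.

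One step earlier, we have the reduction itself. A bacterial supernatant could change how much MTT each cell reduces, and a 20% drop would turn 0.75 into 0.60. But we have specified survivors with unchanged size and metabolism, which removes that effect here. Direct reduction by bacterial products should also be negligible, because we wash them away before adding the dye.

That brings us back to the wash. It removes the dead, detached cells, as we want. It may take a few living ones too, but an equal fractional loss cancels in the ratio, and nothing here suggests that the healthy survivors are less firmly attached.

So we should expect the blank-subtracted absorbance ratio to track the true living-cell ratio, at about 0.75. If the control reads 0.80 above blank, the treated wells should read about 0.60, correctly reporting 25% fewer living cells than in the broth control.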